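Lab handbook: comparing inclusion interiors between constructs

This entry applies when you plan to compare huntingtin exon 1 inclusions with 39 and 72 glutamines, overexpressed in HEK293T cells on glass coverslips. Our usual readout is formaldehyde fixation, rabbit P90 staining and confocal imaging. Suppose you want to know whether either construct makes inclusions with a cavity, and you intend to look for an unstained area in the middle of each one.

1. Stain with mouse PHP9 as well as P90. In fixed HEK293T cells, PHP9 fills inclusions that P90 shows as rings at both lengths, so an unstained middle proves neither a cavity nor a barrier to all antibodies.
2. Check the clone name. PHP7 and PHP8 share PHP9's binding site and label interiors at 39 glutamines, but stain inclusions faintly at 72, which would distort your comparison. PHP1 gives rings.
3. Include untransfected cells so that you can recognize background.
4. Fix in 3.7% formaldehyde for 10 minutes. Omit epitope retrieval, which PHP9 does not need here.
5. Block and permeabilize for 1 hour with 0.1% Triton X-100, 1% bovine serum albumin and 5% donkey serum, to let antibodies in and limit stray binding.
6. Incubate overnight at 4 °C with 0.5 μg/ml P90 and 3–4 μg/ml PHP9. P90 stays because PHP9 stains diffuse protein poorly.
7. Wash, then add anti-rabbit and anti-mouse secondaries at 1:400 for 2 hours at room temperature. The different hosts let you separate the signals.
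8. Image both channels through each inclusion's center, because a slice grazing a ring's top can look solid.
9. Record a ring filled by the other antibody as antibody-dependent staining, with a core that is neither empty nor sealed. If both fill the same inclusions, either suffices for imaging them.

A new student asks, "How much can I trust PHP9, and what if it doesn't fill mine?"

Trust a clear filled center as evidence of huntingtin there. PHP9 works at both these lengths in these cells, but it appears to miss some inclusions, so its absence proves nothing. Another clone or epitope retrieval is worth trying, though neither is a proven rescue. If you see two rings or faint PHP9, record the core as undetermined and try one of those on a spare coverslip.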